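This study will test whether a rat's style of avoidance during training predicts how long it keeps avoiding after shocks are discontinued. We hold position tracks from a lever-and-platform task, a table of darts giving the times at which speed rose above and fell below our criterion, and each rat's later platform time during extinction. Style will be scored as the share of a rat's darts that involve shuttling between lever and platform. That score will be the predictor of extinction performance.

The tabulated darts begin and end at speed crossings, so they may exclude the departure and the arrival. A rat that shuttles with one short sprint per trip could score near zero, and our predictor would then measure sprint length more than route.

We will therefore build the score from longer paths. After merging fragments separated by under 0.8 s, we will append 1 s of track to each end of every dart and assign lever, platform, both or neither. Each rat's score will be its "both" count divided by its dart count. We will regress extinction platform time on this score and report the same regression with unextended labels alongside it. An association found only with unextended labels will not be attributed to shuttling.

Since the best margin is uncertain, we will check it against video and dart-aligned speed before examining outcomes, and repeat the regression at half and twice its value. Windows overlapping shocks or adjacent darts will be flagged. Equally long non-dart windows, matched on rat, cue period and starting zone, will indicate background shuttling.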